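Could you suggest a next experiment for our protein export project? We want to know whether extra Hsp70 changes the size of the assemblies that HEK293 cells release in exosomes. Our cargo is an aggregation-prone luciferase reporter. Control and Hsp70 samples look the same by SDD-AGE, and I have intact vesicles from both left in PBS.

SDD-AGE can miss differences in small oligomers, so cross-link before adding detergent. Match intact vesicles for luciferase content and incubate in 0.005% glutaraldehyde for 15 minutes at 37°C. Quench with Tris, then run SDS-PAGE and immunoblot. Compare the proportions of monomer, oligomer bands, and large multimers.

Process exosomes and lysate containing only soluble luciferase alongside. Those exosomes may smear although the lysate does not, so smearing alone is no proof of aggregation. Since this dose comes from another protein, adjust it to reveal oligomers while keeping that lysate monomeric.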